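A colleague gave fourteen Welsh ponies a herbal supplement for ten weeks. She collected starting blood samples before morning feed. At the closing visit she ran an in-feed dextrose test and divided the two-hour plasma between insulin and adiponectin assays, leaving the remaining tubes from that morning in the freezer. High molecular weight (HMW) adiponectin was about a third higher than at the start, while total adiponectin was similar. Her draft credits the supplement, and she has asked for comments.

Data like these can arise with an inactive supplement when the first sample is taken at rest and the last follows a glucose meal. Within two hours, that meal tends to raise HMW adiponectin by a fifth to a half while leaving the total much the same. Her result fits that pattern, so the draft's conclusion is unsupported.

She should look in the freezer for plasma drawn before the closing test meal, assay it, and compare it with the starting samples. Failing that, she should resample while the ponies are still supplemented, matching the original conditions with at least three hours off hay and concentrates.

If she has both closing samples, she can also measure the bias. She should subtract each pony's pre-meal value from its two-hour value, apply a Wilcoxon signed-rank test, and set the size of those differences against the claimed benefit.

Deducting a standard percentage would fail because some ponies show no rise. Without resting values, she must report that supplement and sampling effects cannot be separated.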